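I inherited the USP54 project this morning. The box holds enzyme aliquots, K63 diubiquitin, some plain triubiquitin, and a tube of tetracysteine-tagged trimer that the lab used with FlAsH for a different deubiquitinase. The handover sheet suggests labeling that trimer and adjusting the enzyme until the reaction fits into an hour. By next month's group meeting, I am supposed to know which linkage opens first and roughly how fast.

A rate measured on fluorescent chains describes the enzyme in the presence of that dye. FlAsH impairs USP54, so following the handover sheet would give me a tidy gel and an understated activity. I have no correction to apply, and I cannot count on desalting when the bound dye might be responsible. I will rebuild for TAMRA.

The plain trimer lets me start now. I will try it at 3 µM with 300 nM USP54, at room temperature in PBS plus 5 mM DTT, and settle the enzyme level there. That gives a rough speed, though no bond assignment.

For the new chain, I need ubiquitin with its last glycine swapped for a short tail holding one cysteine, so that it can only sit proximally. A tenfold excess goes into 180 µM diubiquitin with E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C until the dimer is used up. After cation exchange, the trimer gets 1.1 equivalents of TAMRA–maleimide for an hour at room temperature in PBS with 1 mM TCEP. I will quench with 5 mM DTT, then clear the dye by dialysis and size exclusion.

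Next comes the check I must not skip. Plain and TAMRA trimers go through identical digests, read by Coomassie. If the TAMRA version trails, I will leave the enzyme level alone and test undyed tagged trimer, and plain trimer spiked with dye, to find out why.

Once they match, I can take points across 1 to 60 minutes, run a 4–12% Bis-Tris gel, and scan before staining. The lanes with little conversion matter most. I expect glowing monomer and dark dimer, meaning that the proximal linkage opened, whereas glowing dimer would mean the distal one. Dimer should persist, being a poorer substrate. My slide will show the uncut fraction fitted to exp(−k_obs·t), with the rate marked as apparent.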